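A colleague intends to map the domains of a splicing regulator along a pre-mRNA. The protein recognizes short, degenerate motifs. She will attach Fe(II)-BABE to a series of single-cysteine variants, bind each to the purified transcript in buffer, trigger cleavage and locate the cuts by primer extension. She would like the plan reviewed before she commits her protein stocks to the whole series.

The plan is workable, but using only purified components could mean missing a clearer map. Dilute HeLa nuclear extract supports this chemistry: PTB produces discrete, specific cuts in FAS pre-mRNA there. The pattern resembles the purified one and reportedly stands out better, though the evidence is thin and the size of the gain unknown. Extract proteins might reduce nonspecific binding, or something in the mixture might quench stray radicals. Neither explanation is established, nor is a benefit for other proteins, RNAs or extracts, so she should compare conditions first.

1. Confirm that the variants are active. Heat the RNA briefly to 95°C, add binding buffer (20 mM HEPES-KOH at pH 7.4, 100 mM KCl, 2.5 mM MgCl₂) and snap cool.
2. Prepare 33 µL reactions with 0.1 µM RNA and either 0.9 or 1.2 µM conjugate. Make a matching set that also contains 9% (v/v) nuclear extract, 1 mM ATP and 20 mM creatine phosphate. Do not substitute reticulocyte lysate, whose catalase consumes peroxide.
3. Include mock-conjugated, cysteine-free protein as a control in each set.
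4. Incubate at 30°C for 30–45 minutes and chill for 5–10 minutes.
5. Add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and leave on ice for 10 minutes.
6. Stop with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Recover the RNA and extend the primer.
7. Normalize to invariant bands and divide each band by its own control. Conventionally, ratios of 2 or more are strong, while 1.2–2 are weak and need repeating.
8. Check that mutating the probed domain or its RNA site reduces cutting.

If the two patterns differ, she should validate them with mutants before choosing. Otherwise, she should run the series in extract if its cuts are reproducibly clearer, and keep her original plan if buffer does as well.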